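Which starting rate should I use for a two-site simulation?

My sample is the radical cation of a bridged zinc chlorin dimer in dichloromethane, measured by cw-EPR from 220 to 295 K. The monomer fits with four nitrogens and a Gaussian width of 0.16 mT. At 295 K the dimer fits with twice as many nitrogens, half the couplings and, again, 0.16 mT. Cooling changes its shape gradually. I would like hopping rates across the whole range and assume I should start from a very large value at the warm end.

The width that stays at 0.16 mT is the telling detail. Much of it is probably unresolved proton structure, and hopping fast enough to halve nitrogen couplings should average that too. If protons supplied all of it, the fast limit would give 0.16/√2, or about 0.11 mT. Something may be making up the difference, and the likely candidate is finite hopping: 1/T₂ ≈ Δω²/(8k), with Δω the angular frequency difference between sites. So you cannot assume a very large k, and no starting value will repair a model containing only nitrogen.

Begin with a monomer bearing the linker and fit its resolved splittings. Then freeze monomer and dimer and record proton ENDOR; Mims at Q-band near 80 K is suitable. If the two spectra coincide, you have grounds to transfer the couplings.

Simulate those spectra before accepting DFT values, which can exaggerate linker spin. Where needed, adjust the fraction on the chlorin core while preserving each fragment's internal distribution, and rebuild the tensors using distributed point dipoles. These are traceless, so supply contact terms as well, perhaps by rescaling the DFT ones.

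Next, add the largest isotropic proton couplings to the nitrogens, letting each nucleus couple only when its site holds the hole. Run this very model on the monomer with hopping effectively off, and refit the leftover width at each temperature. Keeping 0.16 mT would include the protons twice. Lock the new widths, optimize k alone, and quote the range within 5% of the minimum root-mean-square deviation.

Leave out of any Eyring analysis the temperatures at which a comparably sized, fully delocalized dimer shows tumbling broadening. Compare monomer and dimer near-infrared bands too, because EPR narrowing could also mean coherent delocalization, which this model cannot describe.

The cancellation is inferred from theory, with experience limited to a single dimer. Fitting both with and without protons will reveal your own bias.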